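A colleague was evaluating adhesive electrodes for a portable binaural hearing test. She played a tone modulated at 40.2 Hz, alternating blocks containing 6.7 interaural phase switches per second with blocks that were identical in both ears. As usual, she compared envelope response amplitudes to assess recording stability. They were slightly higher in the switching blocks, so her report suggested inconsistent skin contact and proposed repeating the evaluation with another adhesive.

This result does not establish a contact problem. The switching response's sixth harmonic falls at 40.2 Hz and may raise that peak, despite the suppression associated with single phase changes. Before replacing the adhesive, she should repeat the comparison with 80.4 Hz modulation, where switching harmonics should be weak. Meanwhile, nonharmonic noise and artifact rejection rates are better guides to contact. The explanation remains unproven and may depend on electrode placement, so she should check whether peaks at 33.5 and 46.9 Hz are about as large as the difference between blocks.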